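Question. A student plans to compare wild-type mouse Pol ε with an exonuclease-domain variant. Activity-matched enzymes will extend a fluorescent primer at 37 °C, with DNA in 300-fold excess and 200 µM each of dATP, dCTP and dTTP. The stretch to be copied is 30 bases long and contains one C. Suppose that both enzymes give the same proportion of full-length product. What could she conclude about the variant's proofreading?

Model answer. The design judges a correction system by its response to a single kind of challenge. Losing such a system shows only if it would normally have removed the errors provoked. If those errors slip past it anyway, working and broken versions give the same result.

Here, leaving out dGTP forces errors only opposite C. Under these conditions, wild-type human Pol ε can read through C about as readily as exonuclease-dead enzyme. It mainly inserts A, which may escape proofreading, although that explanation is unproven. If the mouse enzyme does likewise, even a variant with no exonuclease activity could look normal. Results differ between laboratories, and the extension to mouse is only a suspicion, so she needs to test it.

She could therefore conclude that the variant does not increase bypass at this C, but not that it proofreads. To learn that, she should add an exonuclease-dead mouse control and build templates with a single A, G or T, omitting dTTP, dCTP or dATP respectively. She should keep the other dNTPs at 200 µM and the DNA in large excess, run the C template alongside, and judge the variant only on templates where the dead control clearly exceeds wild type.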